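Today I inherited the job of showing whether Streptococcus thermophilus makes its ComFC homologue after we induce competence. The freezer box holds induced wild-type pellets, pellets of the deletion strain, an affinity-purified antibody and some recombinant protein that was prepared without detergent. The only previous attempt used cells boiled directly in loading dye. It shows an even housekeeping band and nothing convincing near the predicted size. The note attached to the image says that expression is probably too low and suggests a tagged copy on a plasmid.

I cannot accept low expression yet, because nobody has looked at an unboiled sample. I would normally worry about heat only for a transporter or another protein with many helices in the membrane. But a small, globular protein that merely associates with the membrane can also vanish from a blot after boiling, even if it purifies without detergent. The housekeeping band tells me only that a different protein survived. My first job is therefore to compare temperatures.

1. I will sonicate both sets of pellets on ice with protease inhibitors. The old protocol relied on heat to open cells and stop proteolysis, so I have to replace both functions.
2. I will add reducing Laemmli buffer before dividing each lysate, so that the portions start out identical.
3. One tube will stay at room temperature for 10–15 minutes, and one will spend 5 minutes at 95 °C. If lanes allow, a third gets 10 minutes at 37 °C. These are customary settings that I may need to adjust.
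4. I will load equal amounts straight away on a single gel, with recombinant protein given each treatment. A boiled standard alone would leave heat loss and a weak antibody confounded.
5. I will inspect whole lanes for a band that the deletion strain lacks, since incomplete unfolding may shift it.
6. I will keep the condition where that band is strongest. If it appears only without heat, the old blot was a false negative. If boiling does just as well, boiling stays.

Should everything be blank, I will probe unboiled membranes and spike a dilution series into unboiled lysate, then write "not detected" with that limit. The plasmid can wait, as it would not prove native expression and excess protein might spill into the soluble fraction.

The evidence behind this precaution is slim, and aggregation is only a plausible explanation. My paired lanes will tell me whether it matters for this homologue.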